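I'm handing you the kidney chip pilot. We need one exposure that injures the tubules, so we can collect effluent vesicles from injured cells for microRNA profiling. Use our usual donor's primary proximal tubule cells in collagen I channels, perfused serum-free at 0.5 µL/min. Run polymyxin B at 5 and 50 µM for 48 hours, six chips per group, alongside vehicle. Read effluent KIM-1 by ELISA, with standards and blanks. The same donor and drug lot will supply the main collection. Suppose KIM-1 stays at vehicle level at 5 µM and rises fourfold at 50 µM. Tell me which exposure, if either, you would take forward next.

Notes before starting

What I need from this pilot is an exposure that reliably injures these cells, so the question is whether a fourfold KIM-1 rise could come from anything else. Effluent concentration depends on flow as well as shedding, and a slow channel would read high. But every chip runs at 0.5 µL/min, or about 1.4 mL over 48 hours. To fake this result, the treated chips would have to deliver roughly a quarter of that, which I could hardly miss while collecting.

The treated effluent also carries polymyxin into the ELISA, while the vehicle effluent and standards do not. Could a sticky cationic peptide create signal? At 50 µM it amounts to roughly 65 µg/mL before any dilution, and a washed sandwich assay needs something to link two specific antibodies. A fourfold false rise seems remote beside the ordinary explanation, since proximal tubule cells accumulate polymyxin, are damaged by it and shed KIM-1 in response.

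Without serum, some drug could be lost to tubing and channel surfaces, which might help explain the flat result at 5 µM. That would matter if I were reporting a toxicity threshold. Here I only need a nominal dose that works, and the same donor and drug lot carry over to the main collection. Nothing suggests that the lower dose would give me injured cells.

Could 50 µM be too harsh, leaving mostly debris? KIM-1 alone cannot tell me what fraction survives, and dying cells will contribute some particles. Still, that is part of what injured tubules release, and the brief does not ask for purely sublethal stress. Searching for an intermediate dose would spend chips and primary cells refining something we have no stated need to refine.

I would take 50 µM for 48 hours forward, with the same perfusion conditions and vehicle chips alongside. With that rise across six chips per group, I am quite confident it supplies the injury we want, and I would start the main collection.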